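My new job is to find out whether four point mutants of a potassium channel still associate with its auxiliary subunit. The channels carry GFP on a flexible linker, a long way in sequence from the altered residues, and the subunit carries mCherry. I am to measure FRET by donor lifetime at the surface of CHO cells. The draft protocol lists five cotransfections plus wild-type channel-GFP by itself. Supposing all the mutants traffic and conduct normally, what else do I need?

A lifetime only tells me about FRET relative to what that same donor would do without an acceptor. I have five donor constructs, and the draft measures that value for one. A mutant fusion can sit a few tenths of a nanosecond away from wild type, perhaps owing to the changed residue, and that could be all the quenching I get. Normal currents and a distant tag would not rule it out.

If a mutant's true baseline were 2.6 ns and binding brought it to 2.3 ns, I would have about 12% FRET. Against a wild-type baseline of 2.3 ns, I would report none. A negative efficiency would tip me off, but a believable wrong one would slip past.

So I need each channel-GFP alone in every session, about ten cells apiece, with the same membrane selection and settings. I will divide each construct's amplitude-weighted lifetime with the subunit by its lifetime alone, subtract the ratio from one, and compare those efficiencies. Pooling references can wait until I see baseline differences much smaller than the effect I am after. I am adding four donor-only transfections to the protocol.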